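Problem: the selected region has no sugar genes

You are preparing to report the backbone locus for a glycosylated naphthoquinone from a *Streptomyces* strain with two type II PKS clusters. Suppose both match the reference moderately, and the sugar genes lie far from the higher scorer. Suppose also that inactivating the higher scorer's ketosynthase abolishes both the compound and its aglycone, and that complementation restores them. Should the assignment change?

No change is needed. When moderate scores are the only evidence, a lower-ranked *Streptomyces* cluster can be the producer, and one with both a minimal PKS and the sugar genes is worth testing first. Outcomes vary among laboratories, so you would then check expression against production. Here, however, you have direct genetic evidence, which outweighs gene location. Losing and regaining even the aglycone shows that this ketosynthase is needed for the backbone itself. Report the higher scorer as the backbone source, and list the candidate sugar genes separately.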